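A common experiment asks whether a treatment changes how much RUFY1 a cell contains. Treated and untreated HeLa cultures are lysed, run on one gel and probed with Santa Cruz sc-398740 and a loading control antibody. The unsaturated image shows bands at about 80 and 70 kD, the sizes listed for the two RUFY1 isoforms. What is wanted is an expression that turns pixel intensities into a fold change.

Draw the measurement box around the 80 kD band alone. In HeLa lysates, the 70 kD band seen with sc-398740 persists after RUFY1 knockdown, which marks it as non-specific even though the short isoform runs there.

The cost of including it follows from how the signal arises. Anything the antibody binds contributes light. Let the control lane contain signal L from long-isoform RUFY1 and signal N from the cross-reacting protein. If treatment multiplies L by R and leaves N alone, the ratio of summed bands is (RL + N)/(L + N). Writing f = N/(L + N) gives:

Observed ratio = (1 − f)R + f

Every departure from one therefore shrinks by the factor 1 − f. If the control bands are equally bright, a tripling reads as a doubling. Replication cannot repair this, because every replicate carries the bias. Removing N from the measurement does repair it, which leads to these steps.

1. Keep the lower band outside both the signal box and the background box. Run the gel longer if the bands touch.
2. For bright bands on a dark field, each pixel holds signal plus background, so calculate S = area × (band mean − background mean).
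3. Signal scales with the lysate loaded, so calculate Q = S₈₀/S_loading for each lane.
4. Divide each Q by the mean control Q on that blot to estimate R.
5. Report R for long-isoform RUFY1. A total would require an antibody validated for both isoforms.

The band assignment has limited support, from HeLa only, and a little short isoform could lie under the lower band. Test your lot by applying the same boxes to a knockdown targeting all isoforms. Q should drop sharply. A large remainder points to poor depletion or unrelated signal inside the box.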